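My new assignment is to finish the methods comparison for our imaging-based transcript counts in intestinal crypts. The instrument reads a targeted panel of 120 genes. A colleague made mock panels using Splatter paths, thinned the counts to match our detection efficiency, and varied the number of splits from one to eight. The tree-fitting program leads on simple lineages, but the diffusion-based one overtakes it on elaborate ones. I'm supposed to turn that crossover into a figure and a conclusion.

What else changes when splits are added? Splatter perturbs expression from one waypoint to the next without checking where earlier paths went. Elaborate lineages may therefore contain limbs that touch despite being far apart in the answer key. Thinning counts to imitate a microscope won't undo that. If the diffusion program simply tolerates touching limbs better, I could get this crossover without any real advantage on complex lineages.

So I need a contact rate for every mock panel: neighbour edges between limbs with no split in common, divided by all neighbour edges. It's only a heuristic, and I'll compare it with plots coloured by true limb. I'll calculate it on all 120 normalized genes and in each program's embedding. Contacts present everywhere come from the mock data, whereas those in just one embedding come from that reduction.

The main figure will include only split counts with low contact rates, and the others will get their own panel. Next I'll generate PROSSTT data with equal cells per limb, thin them identically and apply the same screen. My conclusion depends on whether the crossover remains in both clean sets.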